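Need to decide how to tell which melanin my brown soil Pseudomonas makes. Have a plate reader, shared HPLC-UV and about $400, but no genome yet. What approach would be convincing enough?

I'd test for pyomelanin first, since it is the usual diffusible brown pigment in Pseudomonas. Finding its precursor, homogentisate, and showing that one inhibitor removes both precursor and colour would convince most readers, with no genome needed.

Buy homogentisic acid, L-DOPA, kojic acid and sulcotrione or nitisinone, which should fit your budget in small packs. Grow triplicates with and without 1 g/L tyrosine, including uninoculated controls. In tyrosine medium, try roughly 10, 100 and 500 µM sulcotrione or nitisinone to block homogentisate formation, and 0.1 to 1 mM kojic acid to inhibit tyrosinase, alongside solvent controls. Read supernatants at 400 nm and check growth against a supernatant blank, because pigment inflates OD600 and sick cultures also stay pale.

For HPLC, sample at the first hint of brown and a few hours either side, since homogentisate may be mostly gone while the culture is still darkening. Timing varies by strain, so extend the series before ruling it out. Spin, immediately acidify to pH 2 to 3, spin again and keep cold. Start with a C18 column, 5% methanol in 0.1% formic acid, 1 mL/min and 290 nm. Confirm the peak by spiking with fresh standard, and compare spectra if you have a diode array. It should also disappear when an aliquot is made alkaline and left in air.

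If the pigment instead responds to kojic acid and increases with 10 to 20 µM copper, suspect DOPA melanin. Test cell lysate with 2 mM L-DOPA at pH 6.5, following dopachrome at 475 nm. Include a boiled control, because DOPA oxidises by itself. If neither inhibitor works, poor uptake is possible, so trust the HPLC result first.

I'd skip solubility tests and FTIR, which distinguish melanins poorly. Spend any remainder on genome sequencing, often around $100 to $200, to look for a damaged hmgA or a tyrosinase gene. For a firm pathway claim in a paper, follow with an hppD knockout and complementation.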